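The method I read about today is meant to make hydrogen using light and clusters of a charged dye. Ascorbate supplies the electrons, but at molar strength it can also dissolve the clusters, probably by exchanging with their counterions. Hydrogen production then fails unless a salt such as iodide reassembles them.

My other reading concerned copper enzymes that chop up polysaccharides. Phosphate, there merely to hold the pH, makes some of them slower to switch on and quicker to die, so a reaction can start well and finish poorly. The chemistry differs, but each time something added in bulk has an unadvertised second effect.

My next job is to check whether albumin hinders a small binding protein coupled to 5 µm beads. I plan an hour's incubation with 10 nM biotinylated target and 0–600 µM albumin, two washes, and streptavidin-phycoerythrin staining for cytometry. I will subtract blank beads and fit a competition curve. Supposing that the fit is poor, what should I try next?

My model allows an ingredient present at up to 40 mg/mL to do nothing except occupy a site. After ascorbate and phosphate, I doubt that anything so concentrated is that well behaved. Those two reduce output, whereas albumin can increase the fluorescence of staphylococci displaying a target binder, leaving non-binders unchanged. Crowding is one untested explanation, and I can only suspect the same on beads. It would spoil a fit that can only descend, and could bury real competition.

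I can't change media as the enzymologists do, because albumin is my question. More blanks won't help either, since they bind no target. I will couple an unrelated binder of the same target, lacking albumin affinity, to matching beads and take it through every concentration, including 200, 400 and 600 µM. If both climb together over flat blanks, I will record retained binding. If mine drops while the reference holds or climbs, I will return to the competition model.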